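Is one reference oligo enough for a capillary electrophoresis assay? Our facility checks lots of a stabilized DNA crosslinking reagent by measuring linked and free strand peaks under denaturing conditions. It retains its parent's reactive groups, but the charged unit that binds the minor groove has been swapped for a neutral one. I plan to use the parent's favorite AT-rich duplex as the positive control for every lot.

That control could fail a good lot. A charged unit can promote AT binding while also blocking GC binding, and deleting it may invert the preference, leaving the parent's favorite nearly unreactive. The precedent is slim, but you can test your reagent.

Run parent and analog on that duplex and matched single and double GC variants, using identical buffer and exposures short of saturation. Divide linked peak area by linked plus free areas, and order the substrates separately for each reagent. Use the analog's own best substrate for lot checks. If the orders differ, it cannot represent the parent's specificity.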